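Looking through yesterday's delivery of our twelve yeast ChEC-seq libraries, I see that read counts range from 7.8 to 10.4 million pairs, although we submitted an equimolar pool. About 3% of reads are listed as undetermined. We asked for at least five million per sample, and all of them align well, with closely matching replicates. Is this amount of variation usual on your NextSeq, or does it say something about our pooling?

That amount of variation is normal, and your pooling was good. Your highest and lowest libraries differ by only about 1.3-fold, which ordinary quantification error, pipetting and differences in fragment size easily explain. Around 3% undetermined reads is also routine, and usually consists of index read errors plus any PhiX spike-in.

Every sample is comfortably above your five million target, so there is no need to resequence or change how you pool. Normalize for depth as usual and go ahead with the analysis.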